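Silicone sheets are placed in tissue to measure pollutants by how much dissolves into the polymer. They also absorb fat, whose pollutants enter the same extract and raise the apparent concentration. Analysts correct for this by weighing each sheet before and after exposure. The difficulty is general: a yield attributed to one source is overstated whenever another source contributes.

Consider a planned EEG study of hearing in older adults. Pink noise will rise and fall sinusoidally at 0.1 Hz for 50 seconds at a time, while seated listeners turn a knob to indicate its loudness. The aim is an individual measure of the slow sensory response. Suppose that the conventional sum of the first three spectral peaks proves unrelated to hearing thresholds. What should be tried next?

Begin with what the total contains. Where two processes run to one clock, collecting more of the signal cannot tell them apart. The summed peaks resemble the extract, with sensory activity as the polymer's share and knob turning as the fat's. The sum probably overstates the auditory response, and adding further harmonics could make it worse.

Nothing here can be weighed, so separation relies on a finding specific to slow EEG, for which evidence is still sparse: continuous rating strengthens harmonics but leaves the fundamental nearly unchanged.

The next attempt should therefore use the fundamental alone. Present identical noise with and without rating, using a high-pass cutoff of 0.02 Hz or less. Remove the 0.5- to 2-second transients evoked by rising loudness, identically in both conditions. Then take log power at 0.1 Hz minus the mean at 0.08 and 0.12 Hz. Retain a harmonic only if the unrated runs show it, and measure it there. Slow sound may yield no consistent fundamental, so return to the hearing thresholds only if scores exceed zero across listeners and phase coherence beats a random-phase null.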